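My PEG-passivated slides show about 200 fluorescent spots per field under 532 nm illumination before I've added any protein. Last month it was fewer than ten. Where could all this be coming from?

My best bet is a contaminated buffer or a reagent that has aged since last month, especially the aminosilane. Dirty glassware or solvents come next, followed by incomplete cleaning if you reuse slides. Hydrolysed PEG makes the surface sticky, but something fluorescent still has to land on it.

To find the source, image a cleaned bare slide, a silanised slide and a finished PEG slide in fresh ultrapure water, using last month's laser and camera settings. Then add your solutions to the PEG slide one at a time, including any imaging additives, and count spots after each.

If the bare slide is dirty, remake the cleaning solutions, clean the jars and try another lab's water and a new box of coverslips. If spots appear after silanisation, open fresh silane and solvent. If they arrive with the PEG, remake the bicarbonate buffer and try another lot. If a solution brings them in, remake it in clean glassware, since filtering won't remove dissolved fluorophores. Spots concentrated near the channel edges point to tape, epoxy or marker ink.

If nothing stands out, borrow a good slide and buffers from a colleague and swap yours in singly. Meanwhile, bleaching each field before adding sample can rescue a pilot experiment. Store the next good batch vacuum sealed at −20 °C, and let slides and reagents warm up before opening.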